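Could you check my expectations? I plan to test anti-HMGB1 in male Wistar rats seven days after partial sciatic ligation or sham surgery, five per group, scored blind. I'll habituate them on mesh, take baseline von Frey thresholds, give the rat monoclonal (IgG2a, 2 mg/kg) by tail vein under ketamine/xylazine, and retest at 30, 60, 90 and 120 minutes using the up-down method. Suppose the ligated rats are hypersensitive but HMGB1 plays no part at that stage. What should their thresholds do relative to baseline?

Their thresholds should rise well above baseline, probably to your cutoff at 30 minutes, and then drift back down, even though HMGB1 plays no part. The cause is the ketamine/xylazine.

An ineffective antibody would ordinarily leave the ligated paws at their low baseline. Could the injection or the immunoglobulin itself lift them? That seems unlikely, since you're giving roughly half a milligram of rat IgG to an animal already carrying tens of milligrams or more, and a needle stick has only a brief effect.

But your baseline is taken awake, and every retest follows an anaesthetic. A usual dose keeps a rat down for roughly 30 to 60 minutes, with sedation and poor coordination lasting considerably longer. At the first test, they may not even be standing on the mesh. Both drugs also relieve neuropathic hypersensitivity, ketamine through NMDA receptor block and xylazine through alpha-2 receptors, so thresholds could still be raised at 120 minutes. That would look much like transient relief from the antibody.

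Would the shams rescue the interpretation? Their thresholds should rise too, but they start nearer the ceiling, so the effect might even look selective for injured rats. Blinding won't help with that.

I'd inject awake under gentle restraint, or under a few minutes of isoflurane with recovery confirmed before testing, and compare against ligated rats given control IgG2a the same way. Then your no-role scenario should give low, flat thresholds.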